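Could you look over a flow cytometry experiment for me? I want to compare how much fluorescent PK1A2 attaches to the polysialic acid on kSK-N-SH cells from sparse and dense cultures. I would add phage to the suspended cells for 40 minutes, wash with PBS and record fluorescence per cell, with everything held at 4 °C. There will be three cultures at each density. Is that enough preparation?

Keep the cells cold from phage addition through acquisition, including the spins and washes. At 4 °C the phage binds while uptake is inhibited, so the signal reports the attachment you want to compare.

Surface PK1A2 causes trouble when someone wants to count only what has entered these cells. Acid leaves it attached, and that job needs the full competition protocol with soluble polysialic acid. In your experiment the surface phage is the quantity of interest, so stripping would erase your measurement.

Use equal cell numbers, the same labeled phage preparation and the same phage concentration in every tube. Include cells without phage from each density to measure autofluorescence. After the incubation, give all tubes the same number of cold PBS washes to remove unbound particles, and run them promptly at fixed instrument settings.

Gate on live single cells and subtract the matching background from each culture's median fluorescence. Go ahead with plain washing, and compare those values between the sparse and dense cultures.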